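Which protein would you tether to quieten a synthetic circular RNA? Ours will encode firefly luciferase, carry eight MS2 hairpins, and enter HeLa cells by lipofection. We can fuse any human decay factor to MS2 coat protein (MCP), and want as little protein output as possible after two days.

Your target lacks the features that many candidates normally act on, which invites ruling them out. Natural function is an unreliable filter for tethered proteins, though, probably because they can draw in other repressors. Excluding cap and tail factors here would cost you the best-supported options.

Start with CNOT7 and DCP1A. Either can lower a synthetic circle's output by over 90%. The established circle-decay factor YTHDF2 gives about 40%, although on plasmid-derived circles, so the comparison is rough. Go by performance, because catalytically dead CNOT7 still represses, while the decapping enzyme DCP2 doesn't in plasmid assays.

Transfect capped, tailed effector mRNA, RNase R-treated target and a hairpin-free Renilla circle at 6:1:1, using 100 ng per well in a 96-well plate. At 48 hours, compare firefly/Renilla with a Flag-MCP control. Expect around a tenth or less to remain, and check that repression disappears without the hairpins.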